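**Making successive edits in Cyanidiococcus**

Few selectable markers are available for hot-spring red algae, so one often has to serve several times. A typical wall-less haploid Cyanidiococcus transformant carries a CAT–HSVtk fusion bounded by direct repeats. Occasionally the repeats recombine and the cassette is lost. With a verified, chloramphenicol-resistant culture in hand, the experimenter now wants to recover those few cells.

Select with 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL in acidic liquid medium lacking chloramphenicol. The customary HSVtk drug, ganciclovir, is effective in Galdieria but inhibits this alga so weakly that cassette carriers continue to dominate. With 5-FdU, most carriers die within seven days, whereas wild type survives. Keep the seemingly dead culture, since marker-free cells emerge at about three weeks. These conditions derive from one strain background, so check them by growing your transformant and wild type with and without drug. Verify clones by PCR and restored chloramphenicol sensitivity.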